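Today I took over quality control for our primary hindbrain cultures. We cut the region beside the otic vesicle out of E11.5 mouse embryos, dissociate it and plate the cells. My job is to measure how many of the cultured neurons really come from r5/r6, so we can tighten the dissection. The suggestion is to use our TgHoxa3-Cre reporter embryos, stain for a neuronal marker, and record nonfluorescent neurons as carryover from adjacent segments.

This assay only works if everything we want to keep can turn fluorescent, and with this line it cannot. TgHoxa3-Cre labels r5 and the front of r6 but leaves the back of r6 dark. Even a perfect dissection would look contaminated, and trimming to improve the score would discard wanted tissue.

I should base the assay on MafB-Cre, whose domain takes in r6 completely. For each embryo's culture, my estimate will be fluorescent marker-positive neurons divided by all marker-positive neurons.

First I need intact, age-matched embryos from both lines and from Egr2-Cre, each with the same reporter. The Egr2-Cre r5 band will show where r6 starts, and I will measure the other domains from that point. The otic vesicle is too crude a guide, and these edges are not documented well enough to take on trust. Territory shared by all three is r5, territory shared by just the two longer domains is rostral r6, and the extra MafB-Cre territory should be caudal r6.

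I will also look for patchy recombination, which would lower my estimate, and late Cre expression in culture, which could raise it.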